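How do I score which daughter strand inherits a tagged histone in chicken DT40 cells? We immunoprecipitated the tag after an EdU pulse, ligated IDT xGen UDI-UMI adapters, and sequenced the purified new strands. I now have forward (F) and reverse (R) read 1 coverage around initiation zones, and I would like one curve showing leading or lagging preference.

Reverse the usual partition score by calculating **(R − F)/(R + F)**, unless your software already swaps strands. Your xGen UDI-UMI adapters are reported to yield the complement of the new strand, so the textbook formula would name the wrong daughter. After correction, a curve that is negative left of initiation zones and positive to their right indicates leading preference.

This adapter behaviour rests on a methods note citing the manufacturer. Confirm it by putting known material through your workflow, such as H4K20me2 from mouse MCM2-2A cells, which should come out leading.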